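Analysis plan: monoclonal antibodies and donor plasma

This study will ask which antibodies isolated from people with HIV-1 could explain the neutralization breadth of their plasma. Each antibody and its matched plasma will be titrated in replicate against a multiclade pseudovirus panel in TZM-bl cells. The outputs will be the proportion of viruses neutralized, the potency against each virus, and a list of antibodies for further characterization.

Before any antibody is classed as narrow, we will inspect its curves on plasma-sensitive viruses lacking an IC50. An antibody can inhibit most of these viruses yet plateau below 50%, which IC50 coverage records as resistance.

Curves still rising will be extended upward in dose, and flat curves above an irrelevant antibody will be extended downward. Curves matching that control will remain resistant.

Where inhibition rises to a plateau between 20% and 50%, clearly above the control, the full panel will be scored at absolute IC20, the concentration reducing infection by 20%. Maximum inhibition, IC50 and IC80 will accompany it. Calls will be set aside wherever the irrelevant antibody reaches 20%, and weakly neutralizing controls must not become broad.

Agreement with plasma, established for CAP248-2B, will be tested afresh for each antibody. We will compare positive calls, defining plasma positivity as ID50 beyond 1:100, and compute Spearman's correlation between IC20 and reciprocal ID50.

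Antibodies showing extensive overlap and a strong negative correlation will advance as likely representatives of the dominant specificity, while mapping of other sites proceeds.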